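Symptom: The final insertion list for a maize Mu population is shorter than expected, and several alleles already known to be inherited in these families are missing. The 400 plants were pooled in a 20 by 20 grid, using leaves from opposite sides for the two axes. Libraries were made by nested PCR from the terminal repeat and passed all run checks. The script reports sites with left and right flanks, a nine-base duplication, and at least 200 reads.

Likely cause: The script is rejecting real insertions. Every junction has a different repeat variant and flank, and small efficiency differences multiply with each cycle. One end can vanish while the other is plentiful, and equally heritable insertions can differ hundreds of times in count. More sequencing will not guarantee both ends.

Fix: Remove the two-flank rule and the 200-read cutoff. Rely on each insertion amplifying similarly in its own two pools.

1. Shift reverse-read starts eight bases left and add together whatever each end yields.
2. Scale counts by the mean pool total divided by that pool's total.
3. Set a low threshold from stray counts in unrelated pools.
4. Accept sites above it in exactly one row and one column, without insisting on a close ratio.

Sites confined to one axis are probably somatic. Those in several rows and columns need genotyping to identify their carriers.

Confirmation: See whether the known alleles return and whether row and column counts correlate. Then test some faint and one-ended calls in progeny.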